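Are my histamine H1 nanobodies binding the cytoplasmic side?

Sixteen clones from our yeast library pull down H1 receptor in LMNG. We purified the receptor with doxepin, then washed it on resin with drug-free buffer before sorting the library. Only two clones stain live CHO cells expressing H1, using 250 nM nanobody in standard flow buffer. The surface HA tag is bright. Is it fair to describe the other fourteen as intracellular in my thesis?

Best answer: You cannot tell yet. Some may bind outside only when doxepin or another ligand fills the pocket, even though you washed the antigen. Repeat all sixteen with vehicle, doxepin, histamine, and two other structurally varied antihistamines. Use doxepin itself, since a small chemical change can abolish recognition. Preload the cells and keep each ligand saturating in every buffer through the cytometer run. Usually 5 µM suffices, but histamine binds weakly and needs much more. Include identically treated receptor-negative cells, and check persistent negatives after permeabilization before assigning a side.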